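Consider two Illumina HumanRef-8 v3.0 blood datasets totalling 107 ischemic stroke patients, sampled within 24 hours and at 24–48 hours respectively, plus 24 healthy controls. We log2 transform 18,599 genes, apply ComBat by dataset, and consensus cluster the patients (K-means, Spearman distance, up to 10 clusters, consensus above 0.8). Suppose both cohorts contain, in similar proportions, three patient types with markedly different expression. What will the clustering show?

Your two sampling windows deserve a look, because blood expression changes over the first two days after a stroke. However, the window coincides with the dataset, so ComBat removes each gene's average early-versus-late shift along with the technical batch difference. What remains is timing variation within each window and any time course specific to a patient type. To redirect the clustering, those would have to rival the differences between types across many genes. With types as markedly different as you specify, they are more likely to blur a few borderline assignments.

ComBat could also erase biology if one type were concentrated in one dataset. Your cohorts contain the types in similar proportions, so their means reflect much the same mixture, and aligning them preserves the contrasts between types. If the 24 controls sit mostly in one dataset, include disease status as a covariate to avoid introducing an offset, though that offset is unlikely to outweigh strong subtypes.

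You should see three stable clusters corresponding to the three patient types, each drawing patients from both datasets. The consensus matrix should show three clear blocks, with cluster consensus likely above 0.8. A two-cluster solution may also look stable by merging the closest pair, while four or more should split real groups and lose consensus. Tabulating cluster against dataset should confirm that the grouping does not follow the sampling window.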